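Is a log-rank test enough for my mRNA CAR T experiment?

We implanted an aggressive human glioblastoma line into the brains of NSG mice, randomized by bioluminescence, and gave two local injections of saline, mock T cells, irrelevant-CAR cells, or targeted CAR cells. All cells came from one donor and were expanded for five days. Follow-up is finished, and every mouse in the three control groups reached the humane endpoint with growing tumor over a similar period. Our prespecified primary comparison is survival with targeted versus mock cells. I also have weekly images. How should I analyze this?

Yes, go ahead with the survival analysis you specified.

Late outcomes can mislead when human T cells are injected onto the small remnant of a nearly completely resected subcutaneous tumor. There, cells lacking a CAR, especially unexpanded ones, can cure most mice, and first-week tumor burden is needed to reveal the CAR's contribution. Your control animals all progressed, with or without T cells. There are no background cures to conceal a benefit, so you have no reason to replace your endpoint.

1. Make one row per randomized mouse, recording its group, days from randomization, and whether an event occurred.
2. Count death or euthanasia at the humane endpoint as an event, following your protocol. Censor mice still alive when follow-up ended. Report deaths from other causes, including graft-versus-host disease, and do not quietly drop them.
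3. Plot Kaplan–Meier curves for all four groups, with numbers at risk and median survival wherever it is reached.
4. Run a two-sided log-rank test of targeted against mock cells as your primary test.
5. Give an effect size with a 95% confidence interval. A Cox hazard ratio is fine if hazards look roughly proportional. If the curves cross or the groups' event times do not overlap, the difference in restricted mean survival time is easier to interpret.
6. Compare targeted with irrelevant-CAR cells to assess specificity, and with saline for context. Apply Holm's correction to these secondary tests. An advantage over saline alone would not establish that the receptor was responsible.
7. Plot each mouse's log bioluminescence as supporting evidence. Be careful with late group averages, because the animals with the largest tumors have already left.

If the targeted group outlives both T cell control groups, you can read that in the ordinary way as a CAR-dependent survival benefit in this model. State that it comes from one donor, and repeat with another before generalizing.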